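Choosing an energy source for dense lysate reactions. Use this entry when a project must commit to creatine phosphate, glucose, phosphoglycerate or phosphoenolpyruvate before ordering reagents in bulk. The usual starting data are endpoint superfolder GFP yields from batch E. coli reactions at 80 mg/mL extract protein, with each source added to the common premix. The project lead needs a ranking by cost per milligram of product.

Such yields usually come from adding more extract to a premix designed for 10–20 mg/mL. Concentrated extract needs more nucleoside triphosphates (NTPs), and the optimum differs among energy sources, so a fixed premix can rank them wrongly.

1. Prepare NTPs separately so that you can vary them. Define 1× as 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP.
2. For every source, test 1×, 2× and 3× at 80 mg/mL, extending toward 6× while yield rises. This step matters most, since doubling or tripling NTPs can recover much of the lost output.
3. Run the same series at 15 mg/mL as a reference. High NTPs inhibit dilute extract, so expect a lower optimum.
4. Readjust magnesium at each winning dose, including extract carryover, because each 1× adds about 3.3 mM of magnesium-binding nucleotide.
5. Measure fluorescent bands from unboiled SDS-PAGE samples against same-gel standards to avoid extract autofluorescence.
6. Rank each source at its own optimum, including NTP costs. Confirm on another day, because evidence across extract preparations is thin.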